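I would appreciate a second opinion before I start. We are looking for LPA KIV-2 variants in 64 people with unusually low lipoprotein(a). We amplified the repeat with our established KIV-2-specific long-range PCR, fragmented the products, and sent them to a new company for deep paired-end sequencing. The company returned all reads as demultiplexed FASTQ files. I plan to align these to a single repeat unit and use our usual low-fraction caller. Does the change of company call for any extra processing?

Your plan is fine as it stands. A change of provider matters to read selection when repeat reads are extracted from that provider's genome alignment. Its aligner has then already divided reads between KIV-2 and the similar neighboring kringles, and realignment to one unit cannot reverse the division. Such data need whole-genome remapping with a validated pipeline before extraction.

In your experiment, the PCR selected the repeat, and you received every read as FASTQ. No genome aligner has decided which reads you get to see, so there is no upstream alignment to standardize.

Run your normal read quality checks, trim adapters and primer sequences, and align directly to your single-unit reference. Call substitutions with your established settings, down to about 1% where depth and base quality support it. Report each variant with its read fraction and coverage, and review your PCR controls as usual. The fractions describe the pooled repeat copies in each person, so they will not tell you which copy carries a particular variant.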